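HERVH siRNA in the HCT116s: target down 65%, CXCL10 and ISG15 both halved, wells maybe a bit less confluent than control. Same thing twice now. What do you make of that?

It could be a real effect of HERVH on basal interferon signaling, but with one siRNA I'd first suspect an off-target or cell density effect. Getting it twice shows it's reproducible, though both of those would repeat too. CXCL10 and ISG15 also share upstream regulation, so they aren't independent confirmation.

- An off-target effect could explain both the slower growth and the lower expression. Try two more siRNAs with different seeds at around 5 to 10 nM, plus a C911 version of your current one, which keeps the seed but loses on-target cleavage. If C911 still lowers both genes, HERVH probably isn't responsible.
- Lower density can reduce basal interferon-stimulated gene expression. Count cells at harvest, and seed control wells at 70, 85 and 100% of your usual number. If the sparser controls show the same drop, adjust seeding to match final density.
- The control siRNA may be raising the baseline. Add untreated and reagent-only wells. If they resemble the knockdown, change the control or lower the dose.
- HERVH may really support expression of these genes, directly or indirectly. I'd believe that if independent siRNAs lower them in proportion to knockdown at matched density. Slower growth could then be part of the phenotype.

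You can fit all of that into one experiment at your usual harvest time. If you only add one thing, make it the independent siRNAs. Beforehand, look at your raw Cts, because CXCL10 can be near the detection limit in resting HCT116, and a halving is just one cycle. Check a second reference gene and a no-RT control for HERVH as well.

If the effect holds, challenge the cells with transfected poly(I:C) and, separately, interferon beta. Losing only the poly(I:C) response points to RNA sensing or interferon production, while losing both points downstream. Before crediting HERVH alone, also measure about five other expressed ERV families, including distant ones. Interferon can drive ERV promoters, so they might fall too, though that's uncertain in HCT116. If they do, attribute the effect to reduced expression of several families after targeting HERVH. If the siRNAs disagree, they may hit different loci, and CRISPRi against LTR7 is a useful independent test.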